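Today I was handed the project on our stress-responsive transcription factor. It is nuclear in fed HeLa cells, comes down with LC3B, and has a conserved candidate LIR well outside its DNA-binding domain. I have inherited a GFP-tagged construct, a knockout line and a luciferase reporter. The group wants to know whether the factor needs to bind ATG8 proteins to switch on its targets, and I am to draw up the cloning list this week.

A band in an LC3B pull-down typically comes from the LIR's aromatic residue (0) and aliphatic residue (+3) settling into two pockets. Neighboring residues may add grip, and there are five other paralogs to bind. If I only change 0 and +3 to alanine, I could lose LC3B, retain most of the family and misread a normal reporter as independence.

So I need two mutants from the outset. Alongside the double alanine, I will delete −1 through +8, adjusting the ends by conservation and a model of the bound peptide to spare folded regions and the nuclear localization signal. If the motif turns out to be within a fold, I will perturb the ATG8s instead.

I must swap the factor's GFP for FLAG. Each of the three versions then gets co-expressed with GFP alone and with GFP-tagged LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2. Those 21 samples are the part I cannot trim. I will add wild type with LC3B F52A/L53A, where weaker binding would support LIR-type docking.

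Since binding may be entirely nuclear, I will extract nuclei thoroughly before GFP capture. Inputs and eluates get blotted for FLAG, GFP and endogenous p62, which tells me each bait works. My score is eluted FLAG divided by input FLAG and by eluted bait, relative to wild type.

A mutant qualifies only if it reproducibly loses most binding to every paralog that wild type binds, with normal abundance, localization and turnover. Otherwise I revisit the boundaries or seek another site.

Both mutants then go into reporter and rescue assays. I will also verify DNA binding and deplete several paralogs singly, expecting a relevant one to matter more to wild type than to the deletion.

These boundaries rest on one protein, and the flank explanation is unproven. If my alanine mutant passes the whole panel, I will favor it.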